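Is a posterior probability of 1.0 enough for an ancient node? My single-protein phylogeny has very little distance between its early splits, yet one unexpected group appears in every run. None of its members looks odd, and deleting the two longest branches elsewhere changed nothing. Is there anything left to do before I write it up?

Best answer: Test whether a divergence ranking alone predicts your group. Conservative sequences can end up together, strongly supported, because their real relatives attracted each other. Deleting two extremes leaves moderate attractors behind.

Ignoring your tree, score unique changes at otherwise conserved positions, and record where 100 random sequences attach when added individually under parsimony. Discard branches collecting five or more, then rescore, about four times. If your members consistently have the fewest changes and attachments, you cannot tell kinship from leftover ancestral similarity. This diagnostic has had little testing, so consult other genes too.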